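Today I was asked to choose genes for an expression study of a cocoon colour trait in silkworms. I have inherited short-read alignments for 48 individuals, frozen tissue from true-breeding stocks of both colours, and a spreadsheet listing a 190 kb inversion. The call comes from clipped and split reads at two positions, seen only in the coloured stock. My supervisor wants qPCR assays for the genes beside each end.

My gene list depends entirely on those ends being real, and all I have is where an aligner put some partial reads. If the coloured stock has sequence the reference lacks, reads from it could be sticking to a small repeat far from their source. They would clip at one base and occur only in that stock. I could spend months measuring a gene beside perfectly normal DNA.

So location comes first. I will list all clusters in the associated interval and search both halves of their reads against the genome, looking for shared repeats and tails with no match. Then I need long-range PCR across each site in both stocks, with primers in cleanly mapping flanks and generous extension times, followed by long-read sequencing. Wherever coloured animals match the reference, I will treat the site as probably intact.

Next I will correct the recovered allele with short reads, build it into the reference and realign all 48 samples. Every original cluster must clear, or I need to look for an assembly mistake or another variant.

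The inversion may well survive this, as I have no good estimate of the odds. I will choose genes around whichever junctions are confirmed.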